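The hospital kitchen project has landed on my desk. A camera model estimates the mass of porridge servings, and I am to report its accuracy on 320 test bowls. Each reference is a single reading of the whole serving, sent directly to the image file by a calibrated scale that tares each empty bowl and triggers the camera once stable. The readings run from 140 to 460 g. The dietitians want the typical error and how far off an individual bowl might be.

Most people would start by comparing the predictions with the references as supplied, using mean absolute error and Bland–Altman limits. Is there any reason for me to do otherwise?

That approach misleads when references are summed from recorded ingredient weights. One misplaced decimal can add kilograms to a component, sometimes behind a believable total, and a handful of such labels can widen the limits severalfold. With data like those, I would audit the ingredients and report scores for original and corrected labels.

Here, though, each reference is one whole-serving reading that the scale wrote itself. Nobody transcribed it, and there are no components in which an inflated weight could hide. The range also fits bowls of porridge. I will use the values as they stand and evaluate once.

1. I'll pair each prediction with the reading in its image file and calculate d as predicted minus weighed mass.
2. For typical error, I'll calculate MAE = mean(|d|) in grams. I'll also express it as 100 × MAE / mean(reference), so the dietitians can relate it to an average serving.
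3. I'll give mean(d) as the bias, explaining that a negative value means the camera underestimates.
4. For individual bowls, I'll calculate mean(d) ± 1.96 × SD(d). These limits should cover about 95% of differences if the differences are roughly normal.
5. I'll plot d against the average of predicted and weighed mass, to see whether bias or scatter changes with serving size and whether isolated points drive the limits. Badly predicted bowls stay in, since those misses are part of what the kitchen would experience.

The write-up needs one table covering all 320 bowls, the plot and a sentence on how the weights were captured. The dietitians can then judge the limits against the error they can tolerate on the ward.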